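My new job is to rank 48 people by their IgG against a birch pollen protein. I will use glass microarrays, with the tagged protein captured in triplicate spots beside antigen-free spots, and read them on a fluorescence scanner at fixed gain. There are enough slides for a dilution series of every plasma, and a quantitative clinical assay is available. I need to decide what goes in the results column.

I will have one curve per person, and no assurance that they all end up at the same level. My habit would be to report midpoints. But multiplying a whole curve by any factor leaves its midpoint unchanged, so that habit is safe only when the vertical differences are unimportant.

If one plasma levels off dimly and another brightly, EC50 could call them equal, or even put the dim one first. I would hand over a tidy ranking that favoured weak responders.

This can happen in bead serology, where plasma plateaus may span orders of magnitude, and where either a near-plateau signal or the area under the curve can track an independent assay much better than EC50. Since the cause is unknown, I cannot say that it carries over to glass. Polyclonal plasma on captured antigen is similar enough to make me look.

I will begin with eight fourfold dilutions from 1/25 and overlay the curves in scanner units. A common plateau with sideways shifts would justify EC50, once I have ruled out clipping by the scanner. If the heights are widely scattered, I will subtract the antigen-free spots and report area over one fixed log-dilution range. Spearman correlation with the clinical assay should then show whether keeping the height improves my ranking.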